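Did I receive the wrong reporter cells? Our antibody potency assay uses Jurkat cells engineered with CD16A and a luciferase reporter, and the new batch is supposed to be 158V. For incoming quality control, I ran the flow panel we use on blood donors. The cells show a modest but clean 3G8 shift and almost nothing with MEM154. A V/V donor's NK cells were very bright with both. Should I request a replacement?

Your staining does not yet justify a replacement. MEM154 can barely stain engineered cells that really express 158V, even when 3G8 is convincing. This is known for NK-92 transfectants and is probably due to their having much less receptor than primary NK cells. I cannot say that Jurkat behaves identically, but your modest 3G8 shift raises the same concern. A bright donor does not test sensitivity at that expression level.

Ask the supplier for the verified construct sequence. Better still, make cDNA from this batch, amplify the CD16A region spanning residues 48 and 158, and sequence it, with parental cells and a no-reverse-transcriptase reaction as controls. Residue 158 appears as 176 in precursor numbering. Accept a V sequence despite the faint stain, and leave the variant unassigned until then.

To find out whether MEM154 is suitable for future batches, compare sequence-verified V and F Jurkat transfectants grown alike and with similar 3G8 signals. Adopt it as a supporting check only if it consistently tells them apart.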